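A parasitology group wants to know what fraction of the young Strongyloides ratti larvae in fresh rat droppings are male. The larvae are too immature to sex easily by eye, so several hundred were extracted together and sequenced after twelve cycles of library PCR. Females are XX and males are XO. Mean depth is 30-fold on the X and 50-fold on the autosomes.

Measure the X:autosome ratio of known females before converting these depths into males. Use replicate libraries of infective larvae, which are all XX, matching DNA input, polymerase, cycles, platform and mapping filters.

The reason is that depth reflects copy number multiplied by recovery. With male fraction m and equal DNA per larva, the pool holds 2 − m X copies per two autosomal copies. If X fragments are recovered with relative efficiency b, the observed ratio is

R = b(2 − m)/2, so m = 2(1 − R/b).

Setting m = 0 shows that b is the female ratio. The familiar 2(1 − R) silently assumes b = 1. However, PCR can under-represent very AT-rich fragments. In S. ratti, b can be around 0.7, a deficit attributed to the X being about two percentage points lower in GC.

Here R = 0.60 means 80% males if b = 1, about 29% if b = 0.7, and none if b = 0.6.

Evidence for the low baseline is limited and laboratories disagree, so let your own replicates establish b and its spread. A 5% error in b moves m by up to ten points.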